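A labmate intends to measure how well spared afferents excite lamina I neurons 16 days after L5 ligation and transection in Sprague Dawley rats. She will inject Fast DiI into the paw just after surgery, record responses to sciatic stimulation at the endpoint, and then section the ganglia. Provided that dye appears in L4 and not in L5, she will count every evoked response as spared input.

The dye goes into the paw, but the stimulating electrode sits on the sciatic nerve, which regenerating L5 axons reach much sooner. They skirt the ligature and conduct from the sciatic nerve by two weeks, whereas reaching the paw takes three to four. L5 labeling is often still missing at three weeks. An unlabeled ganglion on day 16 therefore cannot show that L5 is disconnected.

She should look beneath the ligature with a dissecting microscope for a translucent strand arising ventrally, just proximal to the suture. Then, right before recording, she should free the stump and all new growth and transect them where the first injury was made. Doing so ends evoked L5 responses. It also silences nearly all spontaneous L5 activity, which might change lamina I excitability and belongs in her report.

To accept an animal without re-cutting, she would need sciatic stimulation to activate the L4 root but none of the 30–50 µm filaments sampled across most of L5. Since reconnection is expected by then, she should schedule the re-cut for every injured rat.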